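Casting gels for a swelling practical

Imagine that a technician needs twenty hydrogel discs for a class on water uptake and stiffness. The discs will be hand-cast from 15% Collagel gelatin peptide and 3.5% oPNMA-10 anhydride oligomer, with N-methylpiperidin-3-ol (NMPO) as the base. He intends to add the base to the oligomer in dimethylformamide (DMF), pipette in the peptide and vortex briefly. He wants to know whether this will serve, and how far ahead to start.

The procedure will serve as written. Order of addition matters in this formulation when the base is K₂HPO₄. In that case, briefly mixing in the peptide last gives weaker gels, and the peptide and phosphate should be mixed until clear before the oligomer is added. Here the base is NMPO, with which direct mixing works just as well as premixing. The technician can follow the ordinary routine.

1. Prepare the aqueous peptide and a 7% (w/v) solution of oligomer in DMF. A 400 µL gel needs 60 mg of peptide and 14 mg of oligomer, so twenty gels need 1.2 g and 280 mg respectively, plus a little for pipetting losses.

2. Label twenty flat-bottomed glass vials and set them out on a level surface. NMPO gels set within a few minutes, so everything should be within reach before mixing begins.

3. Combine 200 µL of oligomer solution with the laboratory's usual dose of NMPO in the first vial.

4. Add the peptide last, in enough water to bring the total to 400 µL. Vortex briefly and stand the vial upright to set. Complete each vial before starting the next.

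5. Dry the gels for two days under ambient conditions, followed by one day at 600 mbar.

6. Wash them for three days in phosphate-buffered saline. This removes residual solvent and soluble material, and leaves the discs swollen and ready to measure.

Casting takes only part of a day, while drying and washing together take six days and therefore govern the timetable. The technician should start one week before the class and make all twenty discs by direct mixing, as he intended.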